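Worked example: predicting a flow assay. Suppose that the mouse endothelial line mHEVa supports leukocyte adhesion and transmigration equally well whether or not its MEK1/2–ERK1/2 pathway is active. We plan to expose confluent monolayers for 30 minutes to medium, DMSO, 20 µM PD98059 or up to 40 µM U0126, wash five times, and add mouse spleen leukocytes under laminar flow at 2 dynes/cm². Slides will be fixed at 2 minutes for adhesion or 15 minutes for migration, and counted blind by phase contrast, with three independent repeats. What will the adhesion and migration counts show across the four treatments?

If the endothelium works equally well without MEK–ERK activity, I need some other route by which pretreatment could change the counts.

I first wonder about inhibitor reaching the leukocytes, which may use their own MEK to migrate. Both compounds enter cells and could leak back out, but they would need to sustain roughly micromolar or high nanomolar levels around the leukocytes. Five washes should dilute free drug by several orders of magnitude, a monolayer stores little, and flow carries away what it releases. I doubt enough remains to matter.

Next I consider solvent or off-target damage, particularly with 40 µM U0126. That would have to retract the cells or alter their adhesion molecules within 30 minutes and persist after washing. These are ordinary working concentrations and the exposure is short, so I think this is unlikely. The medium and DMSO comparison would reveal any solvent effect.

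I therefore expect similar adhesion counts at 2 minutes and similar migration counts at 15 minutes across medium, DMSO, PD98059 and U0126. Both inhibitor groups should sit near 100% of the DMSO control, within ordinary run-to-run scatter, with no U0126 dose trend.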